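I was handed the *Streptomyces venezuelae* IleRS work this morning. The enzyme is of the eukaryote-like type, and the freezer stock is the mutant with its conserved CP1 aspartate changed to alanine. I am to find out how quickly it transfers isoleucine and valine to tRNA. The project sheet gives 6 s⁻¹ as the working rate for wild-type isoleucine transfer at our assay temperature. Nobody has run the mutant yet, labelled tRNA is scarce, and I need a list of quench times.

I should plan around 2 s⁻¹, a third of the wild-type rate, and run a pilot before committing the tRNA. Borrowing 6 s⁻¹ is tempting because the mutation is nowhere near the synthetic site, but this change can slow transfer anyway. The fact that the *E. coli* mutant transfers normally tells me little about a eukaryote-like enzyme. A wild-type series would stop near 460 ms, when a reaction at 2 s⁻¹ is only about 60% complete.

Could a quick steady-state assay settle it? It would only warn me, since product release might set that rate. I need to observe transfer itself.

First I'll build up the adenylate on the enzyme and mix it with limiting labelled tRNA. The wild-type half-life is 0.693/6, or about 116 ms. My pilot goes at three half-lives, 350 ms, and my endpoint at forty, about 4.6 s. I also need a blank.

After subtracting the blank, I'll divide pilot product by endpoint product to get f. A value near 0.5 would support my guess, while 0.88 would mean nothing has slowed. Either way, my estimate in s⁻¹ is k = −ln(1 − f)/0.35.

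The other shots belong at 0.25, 0.5, 1, 2 and 4 times the resulting half-life. If 2 s⁻¹ holds, that means roughly 90, 175, 350, 700 and 1,400 ms. I'll fit y = y₀ + A(1 − exp(−kt)), confirm that the product has levelled off, and check that doubling the enzyme leaves k alone, to rule out slow binding.

Each amino acid gets its own pilot and curve, and I'll judge valine only against isoleucine in this mutant. Using the wild-type figure could pass off a slow protein as a selective one.

My one-third guess rests on a single orthologue and has no known mechanism behind it. The pilot overrules it, and I'll report the fitted rates without any correction.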